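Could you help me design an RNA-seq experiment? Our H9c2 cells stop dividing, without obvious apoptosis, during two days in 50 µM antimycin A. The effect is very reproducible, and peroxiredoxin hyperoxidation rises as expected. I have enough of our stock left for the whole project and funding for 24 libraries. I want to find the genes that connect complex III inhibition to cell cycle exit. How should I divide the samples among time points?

H9c2 arrest at this dose can depend on the antimycin lot, with other lots allowing nearly normal growth despite comparable hyperoxidation. A time course from your stock could therefore map a response peculiar to that material. Nobody knows how common such lots are, so test yours before sequencing.

First, reserve your stock and obtain two additional lot numbers, using a second vendor. Compare all three with vehicle across several doses in each of three independent experiments. Keep serum constant, then confirm in another batch. Measure EdU uptake, verify that oxygen consumption stays suppressed for both days, and calculate each lot's doublings as log2(final nuclei/initial nuclei).

If every lot arrests cells at doses that block respiration, seek confirmation with myxothiazol. Then spend the 24 libraries on vehicle and three lots, at two times, in three replicates, and pursue the shared responses.

If any lot permits division with respiration blocked, revise your question, because inhibition alone is insufficient. Genes induced mainly by the arresting lot, possibly including those for CHOP and HO-1, should be reported as lot-dependent.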